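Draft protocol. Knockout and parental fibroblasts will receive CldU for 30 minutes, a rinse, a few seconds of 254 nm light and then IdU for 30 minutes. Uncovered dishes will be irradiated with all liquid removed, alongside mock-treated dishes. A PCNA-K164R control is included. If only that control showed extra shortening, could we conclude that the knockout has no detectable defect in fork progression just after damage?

Comments. Shielding by medium or plastic is no concern, as the dishes are drained and open.

Scoring so soon after treatment can produce false reassurance when the injury itself arrives late. That happens with illudin S, probably because it must first be activated, and there a three-hour drug-free interval before IdU matters more than continuous fibers. For that error to arise, however, lesions must still be largely unformed during labeling. Ultraviolet photoproducts form as the light is absorbed, so these forks face the damage from the start of the second pulse.

The conclusion would hold at this dose, and the protocol can stand.

1. Irradiate between consecutive pulses, adding IdU at once.
2. Measure fibers in which the two colors adjoin.
3. Compare per-fiber IdU/CldU ratios across genotypes, relative to their mock-treated dishes.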